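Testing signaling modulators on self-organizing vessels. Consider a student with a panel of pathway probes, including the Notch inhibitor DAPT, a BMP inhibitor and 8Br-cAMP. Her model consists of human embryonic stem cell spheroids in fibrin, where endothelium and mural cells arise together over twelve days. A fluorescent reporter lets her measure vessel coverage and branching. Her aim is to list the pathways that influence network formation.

A list drawn from one culture medium could omit pathways that matter greatly. Judged by area in basal medium, DAPT can appear inactive, although the vessels are thinner and shorter. With VEGF and FGF2 present, it can prevent vessels altogether. Likewise, 8Br-cAMP produces endothelial sheets under supplementation, whereas BMP inhibition leaves less vessel area without it.

Mature controls give no warning, because their coverage differs by only about a tenth. The factors chiefly affect how the network develops: they promote outgrowth from the spheroids, while unsupplemented vessels first assemble within them. Searching for a half-maximal dose may therefore be fruitless.

The sound design crosses every probe, and the vehicle, with two media on a shared plate. One is basal, and the other contains 50 ng/mL VEGF and 20 ng/mL FGF2. Treat from day 2 through day 12, express measurements relative to the corresponding vehicle, and examine shape as well as coverage. A reproducible effect in either medium earns a place on the list.

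Since these examples derive from a single line, first establish that yours forms networks in both media and sprouts more when supplemented.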